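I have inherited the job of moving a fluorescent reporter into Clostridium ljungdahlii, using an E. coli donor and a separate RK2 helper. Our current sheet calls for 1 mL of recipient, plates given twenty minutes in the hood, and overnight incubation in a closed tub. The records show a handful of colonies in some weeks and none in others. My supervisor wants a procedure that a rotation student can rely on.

Before blaming the strains, I should think about water. Twenty minutes in the hood dries only the surface, and the tub holds in the remaining moisture. Wet matings transfer poorly, probably because the cells are never pressed together. Also, with only a couple of successes per million recipients, our small culture leaves us close to zero. I will rewrite the sheet around dry agar and many more cells.

1. I will pour rich 1.5% agar without antibiotics and either age it for two weeks or keep it unsealed and inverted at 37 °C for one to two days. It must be anaerobic before use.
2. For each mating, I will harvest 40 mL of recipient at OD600 0.2–0.3, plus 40 mL of donor and 10 mL of helper at 0.2–0.5. These are workable amounts, not established optima.
3. I will give the E. coli a last wash in anaerobic medium and take them up in about 100 µL. I will loosen the recipient pellet in its own leftover liquid and combine everything, staying near 100 µL.
4. I will spread the slurry and incubate it anaerobically at 37 °C for 12–20 hours without the tub. It has to dry completely.
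5. I will scrape it into 2–3 mL of medium and embed the cells in selective medium containing 1.5% low-melting agarose at about 37 °C, since new transconjugants can struggle on surfaces. Colonies should take three to seven days.
6. I will recover the plasmid into E. coli and digest it to check that it is intact.

The drying advice has a narrow evidence base, so I will calibrate it here. I will divide one mixture across fresh and dried plates at 100 µL and 1 mL, with equal cell numbers and three replicates, and adopt whichever gives the most transconjugants per recipient. If all remain poor, the replicon is my next suspect.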